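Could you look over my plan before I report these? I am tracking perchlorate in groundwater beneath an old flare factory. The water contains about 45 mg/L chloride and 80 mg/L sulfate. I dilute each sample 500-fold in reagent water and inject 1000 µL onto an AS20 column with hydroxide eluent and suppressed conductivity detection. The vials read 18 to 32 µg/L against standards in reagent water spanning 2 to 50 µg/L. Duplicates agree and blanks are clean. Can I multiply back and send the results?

The 500-fold dilution is what matters here. It leaves only 0.09 mg/L chloride and 0.16 mg/L sulfate in the vial, so the column receives something very close to your standards.

Large injections can give trouble when untreated water carries tens of mg/L of these anions and perchlorate is near 1 µg/L. The small perchlorate peak then sits on their tail and can read 30–50% low, with greater losses at larger volumes and lower concentrations. You have diluted that tail away, and your perchlorate peaks are large as well.

Go ahead with your existing calibration. Multiply each vial result by 500, which gives 9 to 16 mg/L in the groundwater, and report it with your usual quality controls. You need neither cleanup cartridges nor a recovery correction.

Laboratories differ in how much of this loss they see, so check your own system if you later run clean boundary wells undiluted. For those, spike similar perchlorate-free water at the decision limit and look for 85–115% of the response of an equal reagent-water standard.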